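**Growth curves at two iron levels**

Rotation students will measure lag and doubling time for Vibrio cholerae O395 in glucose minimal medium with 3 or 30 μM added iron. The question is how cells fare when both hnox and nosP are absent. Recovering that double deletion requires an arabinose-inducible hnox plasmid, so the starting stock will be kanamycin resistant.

1. Passage in LB without kanamycin, then replica plate to identify sensitive colonies. The cured mutant grows at both iron levels with only a slight lag, making depletion and its residual protein avoidable.
2. Sequence the starting and cured stocks, because the genotype includes an unintended nadC deletion.
3. Restore nadC, confirming expression, and separately delete it alone to isolate its contribution. Restoration leaves growth unchanged.
4. Omit kanamycin and arabinose so that all cultures share one medium, and run the cured strain beside wild type and both single mutants.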